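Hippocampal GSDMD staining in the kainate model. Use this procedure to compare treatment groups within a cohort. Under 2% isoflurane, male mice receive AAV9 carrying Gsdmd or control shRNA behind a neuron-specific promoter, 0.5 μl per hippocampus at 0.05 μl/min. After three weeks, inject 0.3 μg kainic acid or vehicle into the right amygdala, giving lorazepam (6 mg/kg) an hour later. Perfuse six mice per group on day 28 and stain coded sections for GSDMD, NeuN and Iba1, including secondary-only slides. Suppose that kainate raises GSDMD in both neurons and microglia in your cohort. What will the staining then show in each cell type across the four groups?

Let's start with what the antibody sees. Unless it is cleavage-specific, it reports GSDMD abundance, which doesn't establish pyroptosis. The promoter confines the hairpin largely to neurons, so microglia remain free to make GSDMD.

Could the control virus shift our baseline? Injection and shRNA expression can cause inflammation, but all four groups receive virus, and the small, slow injection has weeks to settle. To obscure the comparison, that response or an off-target effect would have to rival kainate induction or targeted knockdown. That is unlikely away from the needle track.

Could something mimic knockdown? Kainate kills neurons, especially in ipsilateral CA3, lowering regional neuronal signal, while nearby microglia can add signal. NeuN and Iba1 let us separate these effects by scoring surviving cell bodies. If knockdown failed, surviving neurons would be equally bright in both kainate groups.

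So we expect low baseline staining in both cell types with control shRNA plus vehicle. Gsdmd shRNA plus vehicle should give neuronal staining at or below that baseline, with microglia unchanged. Control shRNA plus kainate should raise staining in both. Gsdmd shRNA plus kainate should markedly blunt the neuronal rise, apart from untransduced cells, while microglial staining stays elevated. Microglial signal could ease somewhat if neuronal injury is reduced, but that would be indirect, and persistent GSDMD in Iba1-positive cells is what successful neuron-specific knockdown should look like.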